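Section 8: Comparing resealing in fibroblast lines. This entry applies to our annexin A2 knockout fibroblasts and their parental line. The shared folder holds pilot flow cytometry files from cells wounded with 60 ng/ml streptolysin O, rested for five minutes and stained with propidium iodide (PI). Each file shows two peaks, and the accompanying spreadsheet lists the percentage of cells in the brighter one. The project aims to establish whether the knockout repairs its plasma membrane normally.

These peaks arise because open cells fill with PI while sealed cells exclude it. Partly sealed cells stain faintly, shifting the dim peak rightward or forming a shoulder, and a valley gate counts them as repaired.

1. Bind toxin at 0, 50, 100, 200 and 300 ng/ml for five minutes on ice, because one gentle dose can conceal a weakness.
2. Allow one to two minutes at 37 °C with calcium, then chill before slow cells catch up. Parallel five-minute tubes show whether failure persists.
3. Add PI afterward for five minutes, since earlier addition labels cells that go on to reseal.
4. **Gate at the 99th percentile of each line's live no-toxin peak**, unchanged across doses, so that faint leakage counts.
5. Correct for background using 100 × (P − P₀)/(100 − P₀), with P the treated and P₀ the untreated percentage above the gate.
6. Include calcium-free tubes, because unequal wounding can imitate poor repair.

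Experience elsewhere is mixed, so verify any difference with histogram overlays and images of attached cells.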